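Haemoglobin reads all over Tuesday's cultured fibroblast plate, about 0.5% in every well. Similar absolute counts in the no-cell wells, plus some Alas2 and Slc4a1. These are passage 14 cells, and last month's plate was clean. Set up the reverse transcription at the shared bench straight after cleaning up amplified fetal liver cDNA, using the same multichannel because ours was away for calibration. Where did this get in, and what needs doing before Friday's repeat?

It almost certainly came from the amplified fetal liver cDNA, carried into your reverse transcription setup. Haemoglobin, Alas2 and Slc4a1 together are an erythroid signature, and similar counts in no-cell wells point to something dispensed across the plate. If both preparations use the same PCR handles, even a trace amplifies efficiently.

The multichannel is the likeliest route, followed by the bench or gloves. Such even contamination suggests it reached the master mix or reservoir, so your stocks may be affected too.

Before Friday, I'd do the following.

1. Discard the aliquots opened on Tuesday, including water, oligos and dNTPs, and quarantine any enzyme stocks you dipped into.
2. Move setup to a pre-PCR hood or a bench that never sees amplified material. Use filter tips, a clean coat and a borrowed pre-PCR multichannel, or a clean single-channel. Leave the shared one on the post-PCR side permanently.
3. Treat surfaces and racks with fresh 10% household bleach for ten minutes, then rinse with water. Ethanol alone won't destroy DNA.
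4. Run about eight no-cell reactions with fresh reagents through the full preamplification, alongside a fibroblast RNA positive control. Add separate blanks for any quarantined stock or prepared lysis plates you hope to use.
5. Test these by qPCR for the globin transcript most abundant on Tuesday, since a flat Bioanalyzer trace can miss this level. Use diluted cDNA from that plate as the qPCR positive, added in the post-PCR area. Signal in a blank without reverse transcriptase confirms DNA carryover.

If the blanks are clean, go ahead, keeping several no-cell wells on the plate. If they aren't, sort into lysis buffer made from unopened stocks in another room and hold the plates at minus 80 while you find the source.

I wouldn't rescue Tuesday's data just by dropping globin genes, because other fetal liver transcripts came along too. Warn anyone else who has used that multichannel since the cleanup.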